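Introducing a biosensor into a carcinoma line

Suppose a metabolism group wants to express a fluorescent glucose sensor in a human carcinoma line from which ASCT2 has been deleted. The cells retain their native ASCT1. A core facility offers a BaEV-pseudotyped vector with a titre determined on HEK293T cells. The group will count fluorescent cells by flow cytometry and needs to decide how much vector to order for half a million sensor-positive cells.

A BaEV titre from HEK293T cells is chiefly a measure of entry through ASCT2. When those cells have only overexpressed, GFP-tagged human ASCT1, entry by alpharetroviral vectors with a truncated envelope tail falls hundreds of times. Whether native ASCT1 in a carcinoma performs as poorly is unsettled, but a shortfall of that size would overwhelm any ordinary safety margin.

For simply installing a sensor, VSV-G is the practical choice because it does not require ASCT2.

If BaEV is needed, obtain a small aliquot before ordering. Apply it at multiplicities of 0.1, 1 and 3 to the carcinoma line, the titration cells and, ideally, ASCT1/ASCT2 double knockouts. Include mock and VSV-G wells. Three days later, count at least 100,000 cells from each. At unsaturated doses, calculate titre as cells exposed multiplied by the background-subtracted positive fraction, divided by vector volume.

Similar titres justify ordering on the carcinoma line's own value. If both envelopes perform badly, investigate cell health or a general block. If BaEV alone falls short and the required volume is unaffordable, order VSV-G.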